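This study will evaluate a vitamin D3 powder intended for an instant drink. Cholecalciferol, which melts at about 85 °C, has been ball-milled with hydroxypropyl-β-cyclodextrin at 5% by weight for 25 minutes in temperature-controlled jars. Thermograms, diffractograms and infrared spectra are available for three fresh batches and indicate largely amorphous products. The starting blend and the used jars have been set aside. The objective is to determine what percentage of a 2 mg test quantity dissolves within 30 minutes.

Intact vitamin content will be established before any solid-state result is interpreted. Temperature control does not remove heating and shear at the points of impact, and a degraded powder can look just as amorphous as a successful complex. If a third of the vitamin were gone, calculations from the recipe would report complete dissolution as roughly two-thirds release. Losses of that order are plausible for labile compounds but sparsely documented, so no standard correction will be applied.

**Content.** Three portions per batch will be extracted away from light and analyzed by an HPLC method that resolves cholecalciferol from its isomers and oxidation products. The starting blend will serve as the extraction check.

**Calculations.** Measured loading will be the mass of intact cholecalciferol per mass of powder. Recovery will be measured loading divided by 0.05, with both on the same moisture basis.

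**Shortfalls.** Low recovery will trigger a longer extraction and an assay of rinses from the jars and balls. Degradation will be inferred only for vitamin that remains unaccounted for.

**Test quantities.** Each vessel will receive 2 mg divided by that batch's measured loading. The nominal 40 mg of powder will be used only where the assay supports it.

**Process decision.** Substantial loss will lead to a new preparation, since compensating by weight would put more carrier and any degradation products into the drink. Spray-dried and freeze-dried versions will be ranked by recovery. Should milling be unavoidable, a lower-energy time series will test whether the powder becomes amorphous before its content declines.

**Endpoint and mass balance.** Release at 30 minutes will be expressed against the assayed quantity and reported beside recovery. Vitamin in solution and in the undissolved residue will be summed, and any gap from the assayed quantity will be investigated before conclusions are drawn.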